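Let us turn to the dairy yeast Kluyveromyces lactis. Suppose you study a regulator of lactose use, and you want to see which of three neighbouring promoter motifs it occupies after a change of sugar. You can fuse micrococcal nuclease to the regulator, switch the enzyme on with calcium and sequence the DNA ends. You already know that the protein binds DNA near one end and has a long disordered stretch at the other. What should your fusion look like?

Think of a dog whose lead is tied to a long rope. Shortening the lead hardly restricts it. That is your nuclease on a disordered tail. Now tie the lead to a distant post, and shortening it may put the bowl out of reach. That is the likely problem when a folded domain holds the terminus away from DNA.

So keep the usual linker, about 33 residues including triple FLAG, and try the other terminus if you want different cuts. This default comes from a few Saccharomyces factors, so check any shorter candidate against it in your species.

Before making more strains, look for calcium-dependent smearing on a gel, with free nuclear nuclease as your control. Then take digests between 10 and 60 seconds and choose the one where known sites stand out best.

Multiply end counts by genome size, divide by mapped fragments, and subtract the control treated likewise. Average strong, solitary motifs facing the same way, because three peaks could represent just one site. Finally, mutate your motifs one at a time.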